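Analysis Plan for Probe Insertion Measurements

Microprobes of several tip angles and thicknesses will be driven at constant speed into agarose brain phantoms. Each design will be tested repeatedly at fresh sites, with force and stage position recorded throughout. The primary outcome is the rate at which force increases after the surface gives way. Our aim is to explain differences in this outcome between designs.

We will classify each insertion's crack from dye-assisted video before averaging slopes. Sharp, thin tips tend to cut straight at nearly steady force over short depths, while blunt or thick tips can generate cones and compress the gel, multiplying the slope by tens or more. Pooling would hide this distinction.

Because friction can also raise force severalfold, we will measure withdrawal force and film both lubricated and bare probes. No slope will be assigned a cause without imaging and a friction check. Since results differ across laboratories, pilots will test these expectations in our gel.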